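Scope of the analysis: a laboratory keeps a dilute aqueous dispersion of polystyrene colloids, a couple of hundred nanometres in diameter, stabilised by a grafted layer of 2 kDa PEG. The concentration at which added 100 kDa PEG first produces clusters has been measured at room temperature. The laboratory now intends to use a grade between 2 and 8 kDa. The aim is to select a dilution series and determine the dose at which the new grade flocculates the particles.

Flocculation thresholds arise because free coils are excluded from the gap between nearby particles, so osmotic pressure pushes the particles together. Once this depletion attraction is strong enough, they aggregate. Going from 100 to 8 kDa, a hard-sphere model predicts about 1.5 times the mass concentration, and overlap scaling predicts about seven times. Both badly underestimate the need on grafted particles, perhaps because short coils penetrate the layer and its soft repulsion hides their attraction. A series built on either prediction will probably be negative throughout.

1. Estimate the new onset as 40–50 times the measured long-chain onset. This choice matters most. A starting value of 2 mg/mL becomes 80–100 mg/mL. Apply no further molecular-weight conversion, since monomer and mass concentration ratios are identical. Do not reject the estimate for exceeding overlap, which is about 50 mg/mL for 8 kDa PEG.

2. Prepare about 300 mg/mL stock. With 1:1 mixing, a 200 mg/mL stock would only just reach the expected onset.

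3. Set up final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Use the working particle concentration throughout, because it also affects onset.

4. Hold samples near 20 °C, as heating can change how PEG interacts with the particles.

5. Score short-chain samples by rapid separation and sediment. Examine any long-chain reference by microscopy or light scattering, allowing one day to two weeks, because its clusters may stay suspended.

6. Add intermediate doses around the first positive, or extend upward if none appears.

7. Dilute a flocculated sample below onset and confirm that it redisperses, as depletion flocs should.

Report the measured bracket as the result. The multiplier rests on sparse evidence for one kind of particle and serves only to position the series. It is not a scaling law, and it may fail for bare particles, other grafts or adsorbing polymers.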